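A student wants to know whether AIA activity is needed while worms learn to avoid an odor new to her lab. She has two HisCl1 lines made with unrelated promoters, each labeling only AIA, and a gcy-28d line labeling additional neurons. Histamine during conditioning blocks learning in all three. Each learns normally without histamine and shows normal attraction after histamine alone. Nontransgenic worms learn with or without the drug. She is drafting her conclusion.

Question 1. When can relying on the most specific line mislead?

It misleads when that line learns normally and the neuron is therefore dismissed. Other cells may have compensated, or silencing may have been too weak. In that situation, one keeps a broader line that has a defect, knocks down HisCl1 in the candidate cell, and looks for learning to come back.

Question 2. Does that concern apply to her data?

It does not, because both AIA-only lines already fail to learn. There is no negative result to explain. Agreement between unrelated promoters also makes an insertion effect or unnoticed expression elsewhere unlikely. Building a knockdown strain in the gcy-28d background would add little.

Question 3. How should she finish?

She should analyze the specific lines as usual. For each, she runs a two-way ANOVA on chemotaxis index, with odor conditioning and histamine as factors, and reports the interaction with her controls. If the interactions support the loss of learning, she can conclude that AIA activity is needed during conditioning with this odor.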